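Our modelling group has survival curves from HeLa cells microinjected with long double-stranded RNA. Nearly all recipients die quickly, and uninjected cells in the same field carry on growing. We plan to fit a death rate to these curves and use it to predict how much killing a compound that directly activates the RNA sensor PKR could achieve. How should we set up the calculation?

Measure fractional survival, S, under direct PKR activation, external poly I:C, and both before fitting anything. Injection curves reflect two inputs, even with unaffected neighbours. PKR arrests translation, depleting the caspase 8 inhibitor cFLIP, which makes otherwise mild endosomal TRIF signalling lethal. Independence would give S(both) = S(PKR) × S(external), so lower survival calls for an interaction term. Check that this term disappears in TRIF knockouts, and that blocking endosomal acidification protects injected cells. Base your prediction on PKR activation alone, which should kill only about half of HeLa cells. Other lines may differ.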